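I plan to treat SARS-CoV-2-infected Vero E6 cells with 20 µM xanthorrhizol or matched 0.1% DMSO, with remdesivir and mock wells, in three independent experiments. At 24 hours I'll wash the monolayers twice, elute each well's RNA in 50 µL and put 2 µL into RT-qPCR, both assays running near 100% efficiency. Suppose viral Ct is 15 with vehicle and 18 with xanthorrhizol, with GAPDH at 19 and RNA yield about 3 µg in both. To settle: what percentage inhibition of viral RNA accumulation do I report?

The telling detail is that GAPDH Ct and total RNA yield are the same in treated and vehicle wells. That matters because a compound at 20 µM could lower viral RNA simply by killing or sickening the cells that make it.

For cell loss to explain an eightfold fall, roughly seven-eighths of the monolayer would have to be gone. Washing removes dead and detached cells, and a fixed fraction of each well (2 of 50 µL) goes into the reaction, so there is no adjustment of input to hide such a loss. Yield would drop from 3 µg to roughly 0.4 µg, and GAPDH would move from Ct 19 to about 22. A severe shutdown of the cells over 24 hours would also be expected to reduce growth and RNA content. Neither measure has moved, so gross toxicity does not account for the result. The percentage describes viral RNA relative to host RNA, and it holds whether the compound acts on a viral target or on a host process that the virus needs.

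The calculation is as follows. With vehicle, ΔCt is 15 − 19 = −4, and with xanthorrhizol it is 18 − 19 = −1, giving a ΔΔCt of 3. At near 100% efficiency, each cycle is a doubling, so the treated cells contain 2^−3, or 0.125, times as much viral RNA as the vehicle cells. Inhibition is (1 − 0.125) × 100 = 87.5%.

I will calculate ΔΔCt within each of the three experiments, take the mean and confidence interval on that scale, and then convert to percentages, showing remdesivir alongside as the positive control and mock wells as the background.

The figure to report is about 87.5% inhibition of cell-associated viral RNA accumulation, an eightfold reduction, with 20 µM xanthorrhizol at 24 hours relative to matched DMSO.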